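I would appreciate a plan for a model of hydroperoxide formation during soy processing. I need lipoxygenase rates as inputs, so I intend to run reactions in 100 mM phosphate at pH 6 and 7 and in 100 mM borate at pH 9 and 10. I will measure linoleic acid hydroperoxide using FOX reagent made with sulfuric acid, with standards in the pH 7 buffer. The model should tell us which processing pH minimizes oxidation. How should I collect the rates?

Begin by finding out whether your four buffers give equal color for equal product. FOX response varies with sample buffer and pH even under a large excess of acid. This is established for cumene hydroperoxide in citrate, Bis–Tris and Tris–HCl with perchloric acid. In Tris, with 440 mM acid, the signal approximately doubles from pH 8 to 10. Your buffers, acid and product fall outside that range, so measure their response instead of borrowing a factor. Any mismatch would enter your model as a false pH effect, however well your replicates agreed.

1. Dilute linoleic acid hydroperoxide freshly to one concentration in all four buffers, in triplicate, keeping signals linear and well above background.
2. Read them with one reagent batch and subtract each buffer's blank.
3. Retain your pH 7 curve wherever the signals match it within acceptable error.
4. Elsewhere, try dedicated standards in the reaction's own buffer batch and concentration, fitting just the linear region.

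Convert each time course with the appropriate curve, and build the model from those rates.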